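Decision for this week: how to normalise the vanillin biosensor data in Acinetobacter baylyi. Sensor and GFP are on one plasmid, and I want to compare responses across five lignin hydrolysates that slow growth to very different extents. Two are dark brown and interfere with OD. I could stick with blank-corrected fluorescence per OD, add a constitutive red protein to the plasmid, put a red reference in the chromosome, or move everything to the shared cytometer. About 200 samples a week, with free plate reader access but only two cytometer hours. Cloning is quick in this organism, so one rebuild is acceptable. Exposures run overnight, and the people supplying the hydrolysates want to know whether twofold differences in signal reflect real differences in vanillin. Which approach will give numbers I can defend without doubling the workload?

I'd add a constitutive red protein to the same plasmid, wash the cells before reading them in the plate reader, and save the cytometer for spot checks. The green/red ratio avoids OD and largely corrects for both biomass and plasmid copy number. A chromosomal reference misses copy number changes, so it is the better choice only if you integrate the sensor too, which is worth doing if the plasmid proves unstable.

Use mScarlet-I or mCherry on a moderate promoter, separated from the sensor by a strong terminator. Washing matters because brown hydrolysates absorb blue and green light more than red, and also fluoresce, so a ratio alone won't cancel them. Spin the plates at about 3,000 g for ten minutes, wash twice in PBS, and allow an hour in air for maturation. Subtract the background from nonfluorescent cells exposed to the same hydrolysate.

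No normalisation will establish that twice the signal means twice the vanillin, because the response saturates and slow growth changes protein accumulation. Put a vanillin standard curve on every plate and report vanillin equivalents. Run each hydrolysate at two dilutions, as dilute as sensitivity allows, and include a known vanillin spike. Agreement between dilutions and 80 to 120% spike recovery would make twofold differences defensible. If either fails, dilute further or calibrate by standard addition in that hydrolysate. After validating all five, one dilution plus a spiked control per hydrolysate should do routinely.

Check your host before rebuilding, since wild-type ADP1 consumes vanillin and an overnight exposure may reflect consumption as much as starting concentration. If so, compare a four to six hour exposure. Related aromatics may also activate the sensor, which spiking won't reveal, so check each hydrolysate once by HPLC.

Use your cytometer hours on about twenty samples, mainly the darkest and most inhibitory. If they show dead or nonresponding subpopulations that dilution doesn't remove, measure those hydrolysates by cytometry and keep the rest on plates.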